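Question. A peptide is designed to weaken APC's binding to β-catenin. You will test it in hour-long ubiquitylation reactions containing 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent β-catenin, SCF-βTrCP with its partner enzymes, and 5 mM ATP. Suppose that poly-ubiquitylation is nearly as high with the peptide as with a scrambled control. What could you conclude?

Model answer. The inference rests on a downstream endpoint in a strongly driven system. Such outputs can stay high after a large loss of upstream activity, because only part of that activity is needed. Yeast transport mutants, for example, can import proteins into peroxisomes normally until their surplus carrier is reduced.

The surplus here is kinase activity. The AXIN1 complex drives so much ubiquitylation alone that even removing APC lowers it only modestly. Weakened and intact APC would look alike, so the result cannot show that the peptide is ineffective, and a useful reagent might be abandoned.

The test should be repeated with GSK3 partially inhibited throughout. Add about 5 µM CHIR-99021 before the 5 mM ATP and stop at 30 minutes. This suppresses the unassisted reaction preferentially, so APC stimulates about sixfold. Run each peptide with and without APC at that dose, confirm the wide window with the scrambled control, and compare the APC-dependent gains across three independent experiments.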